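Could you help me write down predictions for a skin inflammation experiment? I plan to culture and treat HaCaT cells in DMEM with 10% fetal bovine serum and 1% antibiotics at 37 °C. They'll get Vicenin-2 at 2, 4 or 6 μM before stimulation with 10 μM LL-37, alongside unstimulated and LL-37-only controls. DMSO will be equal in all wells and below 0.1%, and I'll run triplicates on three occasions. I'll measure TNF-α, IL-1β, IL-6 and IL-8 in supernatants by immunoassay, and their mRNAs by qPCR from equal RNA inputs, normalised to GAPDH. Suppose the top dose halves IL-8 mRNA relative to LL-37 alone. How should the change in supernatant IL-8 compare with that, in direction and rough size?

IL-8 is controlled largely through its mRNA level and is secreted without the inflammasome processing that IL-1β needs, so protein should follow transcript. The main complication is timing. qPCR gives a snapshot, whereas the supernatant accumulates everything released since the medium change. Suppression that began late would leave a smaller protein difference, but pretreating with Vicenin-2 makes a long delay less likely.

I also considered cell loss, which would lower supernatant IL-8 while being largely hidden by equal RNA inputs and GAPDH normalisation. LL-37 can damage membranes around 10 μM, but 10% serum binds much of it and blunts that activity, and your comparator receives the same dose. Vicenin-2 would have to remove a further 40% of the cells to turn a 50% fall into a 70% fall. That is unlikely for a polar flavone glycoside at 6 μM with matched DMSO below 0.1%. Simply having fewer cells would not explain the halved normalised mRNA either.

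I would predict that supernatant IL-8 falls by a similar or slightly smaller proportion, to roughly 50 to 70% of the LL-37-only value at the top dose. This assumes that you collect after enough secretion has occurred, typically 12 to 24 hours, and that the mRNA suppression holds over most of that period. Express both readouts relative to LL-37 alone, treating the unstimulated baseline the same way in each.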